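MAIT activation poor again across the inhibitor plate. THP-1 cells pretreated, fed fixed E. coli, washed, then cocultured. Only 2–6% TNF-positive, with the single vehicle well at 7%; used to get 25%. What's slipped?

With vehicle down too, the baseline assay has probably slipped, and my first suspect is the fixed E. coli.

- Bacterial potency varies with batch and storage. Prepare a fresh batch, fix briefly (1% paraformaldehyde, about five minutes) and titrate 10, 30 and 100 per THP-1.
- Overgrown or mycoplasma-infected THP-1 cells can present poorly. Test them and thaw an early vial.
- DMSO could suppress every well. Keep it around 0.1% and include untreated wells.
- Responders may have changed. Use a known good donor, rested after thawing.

Before more inhibitors, compare old bacteria, fresh bacteria and 10 nM 5-OP-RU in triplicate. If only 5-OP-RU works, suspect THP-1 uptake or processing. If it fails too, a good PMA/ionomycin response points to THP-1 presentation, and a poor one to responders, brefeldin or staining.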